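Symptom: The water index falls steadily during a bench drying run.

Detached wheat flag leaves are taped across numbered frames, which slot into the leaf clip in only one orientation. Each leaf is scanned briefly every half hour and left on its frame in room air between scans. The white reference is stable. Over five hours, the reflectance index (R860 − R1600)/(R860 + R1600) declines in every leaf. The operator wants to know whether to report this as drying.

Diagnosis: A false drop can occur when early scans view the lower face and later ones the upper. The lower face returns more near-infrared and less 1600 nm light, probably for structural or compositional reasons, and so scores wetter, contrary to the strong water bands. That situation requires checking the index on both faces or retrieving water thickness from a leaf model. Here the frames present the same face every time, which rules it out.

Action: No correction is needed. Plot each leaf's index against time and report the decline as drying.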